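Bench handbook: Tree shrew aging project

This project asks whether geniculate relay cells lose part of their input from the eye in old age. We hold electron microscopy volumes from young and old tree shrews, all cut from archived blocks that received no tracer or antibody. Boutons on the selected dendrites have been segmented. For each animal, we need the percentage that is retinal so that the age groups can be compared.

1. Shortlist boutons of every size whose mitochondria look pale or uncertain over successive slices. Treat the list as provisional, because interneuron dendritic terminals (F2 boutons) can look the same. A change in their number could mimic or hide retinal loss.
2. Look over each candidate's whole membrane, and move any with both incoming and outgoing synapses to F2. Connections outweigh mitochondrial shade, so spend your effort here.
3. Follow the survivors to their source, because some F2 boutons will escape step 2. Reject those from dendrites bearing release sites, accept those from axons whose mitochondria stay pale, and leave truncated or unclear ones undecided.
4. Reopen any synapse between two accepted boutons, since the recipient is probably F2.
5. Calculate accepted/total and (accepted + undecided)/total, keeping all boutons in the denominator. Compare these putative retinal ranges within matching dendrite types and branch orders, so that sampling differences do not resemble aging.
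6. Grade known interneuron terminals blind at both ages. Support for this precaution is thin, comes from mice and varies among labs, so check how often ours look retinal.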